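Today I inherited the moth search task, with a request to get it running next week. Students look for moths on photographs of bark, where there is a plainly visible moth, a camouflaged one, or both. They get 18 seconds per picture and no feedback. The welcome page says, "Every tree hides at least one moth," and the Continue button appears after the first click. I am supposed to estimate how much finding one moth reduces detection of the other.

What would I do as a participant after ten fruitless seconds? I would keep looking, because I have been promised a moth and cannot leave anyway. After finding one, I would happily continue. The extra effort thus rescues lone camouflaged moths but does almost nothing for pairs, where the visible moth quickly satisfies the promise.

My estimate per student is P(visible found alone) × P(camouflaged found alone) − P(both found). Raising the camouflaged baseline enlarges it even if performance on pairs stays put.

So I need two changes before launch. The page will say, "A tree may hide zero, one or two moths," and Continue will be available from the start. I will mix in bare bark so the claim is truthful.

I cannot be sure how large the inflation would be with these pictures. In the pilot I will compare total times on lone-moth hits and misses, scoring timeouts as 18 seconds. If misses still pile up there, I will look for a leftover promise. My write-up will quote the page and list single and paired accuracy separately.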